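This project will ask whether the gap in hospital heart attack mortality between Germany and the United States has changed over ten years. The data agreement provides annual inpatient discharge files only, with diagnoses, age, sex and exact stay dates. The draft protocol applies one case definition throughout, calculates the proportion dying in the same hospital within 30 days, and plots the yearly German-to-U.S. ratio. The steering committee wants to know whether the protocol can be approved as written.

The protocol requires an additional analysis. U.S. discharge files exclude emergency department deaths before admission, which German files include. A shared case definition does not remove this difference, so the draft would overstate Germany's relative mortality.

For each country and year, we will calculate two rates. The first is D/N, deaths divided by all inpatient cases. The second is (D − D0)/(N − N0), where N0 is the number of stays starting and ending on one calendar date and D0 is the number of those ending in death. The exclusion must apply to both countries. Both rates will retain transferred inpatients otherwise eligible and use fixed weights for sex and 5-year age group.

The second rate sacrifices more than a quarter of heart attack deaths in completely recorded data. We will not quote it as total mortality or use it to judge early care. Because U.S. stays are much shorter and severity may differ, neither ratio will be treated as a measure of quality.

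The committee should approve the protocol once it requires both yearly ratios on the same plot.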